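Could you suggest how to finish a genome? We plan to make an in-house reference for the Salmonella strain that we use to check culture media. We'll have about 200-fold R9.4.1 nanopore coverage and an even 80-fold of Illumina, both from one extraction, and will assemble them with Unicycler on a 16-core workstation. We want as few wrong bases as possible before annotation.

Your draft will already be very accurate, and you'll have two means of correcting it that fail in different places. It's natural to use only the cleaner one. But the faults that survive a method tend to be those it handles badly, so applying it again achieves only so much. A rougher method may reach them, and its own mistakes matter little if they're easy to remove.

Here the cleaner evidence is Illumina, on which Unicycler has already relied. Many remaining errors lie in repeats, where short reads are hard to place. Long reads probably repair these while introducing mostly homopolymer indels, which short reads correct readily. Finish with Illumina alone and your reference is likely to keep several dozen errors.

So run medaka before NextPolish, however good the draft looks. Give it one round, with the model that matches your basecaller, and expect errors to climb from tens to a couple of thousand. Don't add Racon afterwards. Then run four rounds of NextPolish with the Illumina reads, which should leave about six errors, and send only that last assembly for annotation.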